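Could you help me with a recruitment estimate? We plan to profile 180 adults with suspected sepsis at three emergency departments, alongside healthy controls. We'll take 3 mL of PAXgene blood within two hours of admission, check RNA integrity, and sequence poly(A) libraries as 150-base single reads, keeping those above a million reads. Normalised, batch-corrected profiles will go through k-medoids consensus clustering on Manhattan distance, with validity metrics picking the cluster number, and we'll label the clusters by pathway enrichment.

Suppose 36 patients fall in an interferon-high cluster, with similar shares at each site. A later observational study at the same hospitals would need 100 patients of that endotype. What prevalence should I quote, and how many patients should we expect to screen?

Your estimate depends on whether those 36 patients share a state you could recognise again. K-medoids will divide even structureless data, so the group could in principle be a product of the algorithm or distance. Without an interferon state, though, you would not expect one cluster to show coordinated elevation of IFI27, IFI44L, ISG15 and RSAD2 at all three sites. These transcripts commonly rise many-fold together, so another reasonable method should find the same core patients. Moving five borderline cases would shift prevalence by about three percentage points, less than your sampling uncertainty.

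The sequencer also counts globin mRNA, which can take half or more of the reads in undepleted whole-blood poly(A) libraries. Near your million-read floor that will obscure scarce transcripts, but induced interferon genes are abundant and numerous enough to remain visible. Viral infection may well drive their expression in some patients, which matters for recruitment only if the later study uses narrower eligibility, such as confirmed bacterial sepsis.

Quote 20% (36 of 180), with a 95% confidence interval of roughly 15% to 26%, among adults with suspected sepsis sampled within two hours of admission. Expect to screen about 500 patients with usable profiles to find 100, or roughly 380 to 690 across that interval. I would budget for about 600, with room to extend, and add allowances for refusals and failed libraries. Keep the same entry criteria and sampling window, and assign new patients with a classifier fixed on this cohort.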